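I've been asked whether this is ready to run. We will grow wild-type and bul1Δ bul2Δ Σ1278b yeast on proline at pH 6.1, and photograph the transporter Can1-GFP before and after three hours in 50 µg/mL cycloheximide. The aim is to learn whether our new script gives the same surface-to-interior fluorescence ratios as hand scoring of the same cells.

We have a deletion strain and a readout that shows only where a protein ends up. If something else can get it there, the missing part will seem not to matter. Plant mutants with poor cell-to-cell RNA movement still bleach around veins making a silencing RNA, probably because it also travels in sap and through other channels.

Something with that pattern should happen here. On substrate-free ammonium, the cycloheximide response needs the adaptors Bul1/2, but on proline Can1 goes inside without them or Art1. If I were assigning adaptors, I'd wrongly dismiss Bul1/2.

But I'm comparing two measurements of one image, and how Can1 got inside can't decide whether they agree. I'll approve the plan on proline. We'll draw two ellipses per cell, including and excluding the membrane, divide mean membrane by mean internal intensity, and plot the script's ratios against ours.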